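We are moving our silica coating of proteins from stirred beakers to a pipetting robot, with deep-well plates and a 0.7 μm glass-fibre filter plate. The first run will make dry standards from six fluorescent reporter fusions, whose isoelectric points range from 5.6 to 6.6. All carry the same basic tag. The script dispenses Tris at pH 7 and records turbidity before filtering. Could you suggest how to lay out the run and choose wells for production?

Turbidity reports suspended solid, whether or not that solid contains protein. Magnesium, for example, can cloud a well while most protein remains uncaptured. Your fusions also face the same risk in plates as in beakers: with those isoelectric points, Tris may yield almost nothing the filter can retain, despite the tag.

Make 50 mM glycine at pH 7.4 your lead condition, as it can give nearly full capture. Exchange out the Tris, omit additives and check for pH drift. Experience with glycine is slight, so give every reporter comparison wells of Tris and of Tris with 20 mM calcium chloride, plus buffer-only reactions.

Have the robot add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mL of protein at 1 mg/mL. After one hour, transfer to tubes rated for 14,500 × g, spin at that force and wash with water. Score each well as one minus the fraction of input protein found in supernatant and wash. Take each reporter's top condition forward, and assay the filter plate's flow-through to confirm retention.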